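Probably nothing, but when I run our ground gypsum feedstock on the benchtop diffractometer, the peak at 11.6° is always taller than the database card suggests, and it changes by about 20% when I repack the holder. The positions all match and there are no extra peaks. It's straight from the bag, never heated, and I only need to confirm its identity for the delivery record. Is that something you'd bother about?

No, that's normal for gypsum. The 11.6° peak is the 020 reflection, and gypsum cleaves into plates that lie flat when you pack the holder, which boosts that peak. Each packing aligns them a little differently, so a 20% change is unremarkable.

Matching positions with no extra peaks is enough to confirm identity, and there's no need to rerun it. For the record, you could write: "Identity confirmed as gypsum by powder XRD. No additional crystalline phases detected. Intensity differences are consistent with preferred orientation."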